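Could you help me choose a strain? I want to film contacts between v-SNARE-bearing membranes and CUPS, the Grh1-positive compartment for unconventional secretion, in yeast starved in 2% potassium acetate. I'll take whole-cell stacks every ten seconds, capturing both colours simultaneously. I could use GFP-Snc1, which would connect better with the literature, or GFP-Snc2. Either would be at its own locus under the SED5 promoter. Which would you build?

Movement between channel exposures is the usual worry with contacts, but simultaneous capture takes care of that.

What matters more is that you're treating two sister proteins as alternative labels for one set of membranes. Sharing a function doesn't guarantee sharing a distribution under stress, and an encounter can only be scored if both partners remain visible.

With Snc1, you would be watching CUPS against a green haze, and might decide that v-SNARE membranes never visit it. At this low expression, fewer than one starved cell in twenty keeps even faint GFP-Snc1 foci. GFP-Snc2 remains bright, on a few enlarged trans-Golgi network (TGN) compartments and on smaller structures. Nobody knows why they differ, and either paralog alone supports CUPS formation.

So build the Snc2 strain, with one N-terminal GFP, and put the red tag on Grh1, since mCherry-Snc2 is dim. Keep your ten-second interval, and expect brief contacts in only a minority of cells, roughly one in eight at any given moment. To establish which Snc2 structures are TGN, make a companion strain pairing GFP-Snc2 with Drs2-3×mCherry and check their overlap. Use Drs2 for this because it spans the membrane, whereas markers that merely bind the Golgi surface can come off during starvation.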